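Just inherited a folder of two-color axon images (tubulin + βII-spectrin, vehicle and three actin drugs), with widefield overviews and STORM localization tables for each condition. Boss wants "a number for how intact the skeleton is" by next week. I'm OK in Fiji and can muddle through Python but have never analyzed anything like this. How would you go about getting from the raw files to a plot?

I'd use the autocorrelation amplitude of spectrin along the axon, which measures how regularly the rings repeat at about 190 nm. Pair it with spectrin coverage, since rings can become disordered without losing spectrin, or stay regular between bare stretches, as can happen with high-dose jasplakinolide in sensory axons.

First, check the tables' units, channels and drift correction, and work out which files came from independent cultures. Render spectrin at 10 nm per pixel in Fiji's ThunderSTORM plugin. With filenames blinded, use tubulin to choose straight, unbundled stretches, so you aren't selecting for pretty rings. Aim for 30 or more segments per condition per culture, each 2 µm long. Draw a line as wide as the axon along each, and save the ROIs and Plot Profile values.

In Python, subtract each profile's mean, autocorrelate it with numpy.correlate and divide by the zero-lag value. Your score is the value near 190 nm minus the average of the troughs near 95 and 285 nm. Try vehicle first, where the averaged curve should ripple clearly. Flag empty segments and check whether including them changes your conclusion.

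For coverage, align and threshold the widefield channels, using one background-based spectrin cutoff throughout. Skeletonize the tubulin and take the fraction of its length that is spectrin-positive.

Plot segments as faint dots with culture means on top, put coverage alongside, and run statistics on the cultures. If there's only one, present it descriptively. Compare localizations per micron in stained stretches too, since sparse data lower the score, and subsample to matching densities if they differ.

If your boss means whether the axons are breaking up, threshold the widefield tubulin and use Analyze Particles to get fragment area over total axon area. That makes a good extra panel anyway.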